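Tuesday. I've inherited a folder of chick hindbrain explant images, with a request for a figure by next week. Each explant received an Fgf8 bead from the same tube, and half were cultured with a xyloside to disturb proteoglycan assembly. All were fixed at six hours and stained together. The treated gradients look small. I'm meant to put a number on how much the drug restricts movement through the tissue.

The shared tube only tells me that the beads started equal. Six hours in different tissues could have left them quite unequal, through faster release or poorer protein stability. The treated gradient might even have been the larger one early on. I don't know that xyloside does this, so I need to look.

I'll start with a narrow band just inside each bead's perimeter, reimaging all groups at one shorter exposure if it is clipped. I'll also set up parallel explants for one, two, four and six hours. Tissue gets measured in 10 µm rings to 200 µm, and both readings get blank-bead subtraction and a common scale.

My first test will be bead signal by treatment and time, with confidence intervals. Areas and slopes go into the tissue comparison only where the sources agree. It's tempting to divide by the last bead reading, but that wouldn't account for what was released before.

If the treated beads are depleted and I can't get earlier samples, my legend must say that I cannot distinguish source loss from a tissue effect.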